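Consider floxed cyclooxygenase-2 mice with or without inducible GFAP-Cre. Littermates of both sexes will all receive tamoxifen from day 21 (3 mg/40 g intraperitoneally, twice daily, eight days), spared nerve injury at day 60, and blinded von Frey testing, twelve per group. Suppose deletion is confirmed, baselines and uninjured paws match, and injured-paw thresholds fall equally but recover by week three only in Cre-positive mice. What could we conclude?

If this result misled me, where would the error have entered? I would look first at tamoxifen, since a heavy course in juveniles could have lasting hormonal or neural effects. But both genotypes receive it, and dosing ends about a month before surgery. To explain the result, it would have to act only in Cre-positive mice, spare baseline sensitivity and the initial allodynia, and then promote recovery. A general drug effect cannot do that.

What these controls can't see is an effect of activated Cre itself, or of its insertion site. That would need to leave glia apparently normal until weeks after injury and then mimic the loss of a known pain mediator. I think that unlikely, although tamoxifen-treated Cre mice without floxed alleles would test it.

The easier mistake would be naming the wrong cell, because GFAP drivers can also recombine in non-myelinating Schwann cells and satellite glia.

I would conclude that cyclooxygenase-2 in GFAP-expressing cells is needed to maintain mechanical allodynia after this injury, but is dispensable for its onset and for normal touch thresholds. Tamoxifen doesn't account for the difference. I would leave open whether the responsible glia are central or peripheral.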